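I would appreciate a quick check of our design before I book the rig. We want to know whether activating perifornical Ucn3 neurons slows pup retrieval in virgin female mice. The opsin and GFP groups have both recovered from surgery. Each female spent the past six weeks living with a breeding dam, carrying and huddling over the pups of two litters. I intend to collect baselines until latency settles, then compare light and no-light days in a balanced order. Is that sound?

Yes, go ahead with it. Baselines become a hazard when a female has never met pups, because her first unstimulated encounter can teach parenting that stimulation then fails to override. That is the reason for starting naive females with the laser on. Yours have already helped rear two litters. Although they are virgins, the learning has happened, and no test order will undo it.

Habituate them to the tether, and set your criterion for a stable baseline in advance. Then randomise half of each group to light first and half to no light first, with equal spacing and the same illumination in the GFP animals. Hold pup age, pup number and test length constant, and end any test in which a pup is bitten.

Ask whether light changes latency more in the opsin group than in controls, accounting for repeated tests and treating failures to retrieve as censored. Check locomotion and histology as usual. Describe the animals as pup-experienced, since a weak effect in them would say little about naive females.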